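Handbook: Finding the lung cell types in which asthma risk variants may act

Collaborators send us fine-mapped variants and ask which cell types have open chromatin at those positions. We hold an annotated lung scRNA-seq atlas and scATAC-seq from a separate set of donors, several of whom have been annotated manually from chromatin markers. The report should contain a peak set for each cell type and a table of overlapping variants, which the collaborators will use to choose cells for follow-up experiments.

Every overlap depends on the names given to the ATAC cells, since a misassigned population can put an enhancer in the wrong lineage. Step 1 is the central choice.

1. Embed both assays with unsupervised GLUE or bindSC, using peaks and prior peak–gene relationships. Do not add an RNA-label classifier to training by default. Although it may sharpen the atlas clusters, it usually leaves transfer no better, and GLUE generally gets worse even for types common to both assays.
2. Retain counts. Converting both matrices to zeros and ones offers no expected gain and often does harm.
3. Consider Bridge or paired GLUE if good lung multiome data exist. Shallow pairs, with roughly a thousand ATAC features per cell or fewer, may offer no edge.
4. Label each ATAC cell by a vote of its 30 nearest atlas cells. This uses the annotations while leaving the alignment intact.
5. Treat any proposal for supervision as an experiment, because its effect varies by method and tissue, and evidence beyond simple classifiers is thin. Minimize original loss + λ × RNA cross-entropy alongside a λ = 0 control. Match the seeds and the vote so that only the loss differs.
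6. Score mean per-type recall on manually annotated ATAC cells of shared types, so that abundant cells cannot hide failures in rare ones. Tune λ and evaluate it on different donors. Adopt it only if the gain exceeds variation among repeats, and keep the default if independent labels are unavailable.
7. Investigate low scores by dropping assay-specific types and then matching type proportions. These checks need known ATAC identities, so they serve only to locate the problem. Also correlate each type's expression and gene activity across 2,000 variable genes, since poor agreement warns of poor recall.
8. Call peaks per assigned type and intersect them with the variants. Report recall beside each type so that collaborators can weigh uncertain assignments.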